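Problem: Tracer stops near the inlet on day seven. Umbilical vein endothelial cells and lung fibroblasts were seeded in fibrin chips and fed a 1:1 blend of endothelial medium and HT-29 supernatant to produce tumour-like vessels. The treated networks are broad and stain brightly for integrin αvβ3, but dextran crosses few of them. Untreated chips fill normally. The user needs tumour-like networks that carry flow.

Mixing equal parts is customary, but it overdoses the vessels, which keep sprouting and widening instead of stabilising. Bright staining does not show that they are open.

Reseed, drop supplemental VEGF and FGF after 24 hours, and feed one part supernatant to two parts fresh medium from 48 hours. That dose has worked with withdrawal, but test continued supplementation too, with and without supernatant, as some labs' untreated networks perfuse well on it. The limit is approximate, so let day-seven dextran passage decide, and dilute further if it fails.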